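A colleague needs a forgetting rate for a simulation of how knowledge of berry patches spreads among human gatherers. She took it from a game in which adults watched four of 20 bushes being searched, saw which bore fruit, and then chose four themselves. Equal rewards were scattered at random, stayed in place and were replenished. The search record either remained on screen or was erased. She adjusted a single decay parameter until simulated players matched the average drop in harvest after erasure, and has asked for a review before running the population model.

The decay parameter is not ready to use. Erasing the record can prompt a minority of adults to retrace the whole search, bare bushes included, despite practice and good comprehension scores. They remember every location, yet your fit counts their losses as decay. Your simulated population would then lose information that real copiers would pass on intact, mistakes and all.

Classify the players before refitting.

1. Confirm that both conditions had the same mix of demonstrations, from no fruit to four finds. Poor searches expose copying best.

2. For each player, count fruiting bushes omitted (M) and bare bushes revisited (F). Plot the two rates and look for a separate cluster.

3. Mark trials that repeat all four bushes, leaving out demonstrations with four finds. Mark trials that avoid all four, leaving out those with no finds.

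4. Label anyone showing a pattern on at least half their eligible trials a habitual copier or avoider. Compare prevalence between conditions, inspect the distribution and try other cutoffs. This step decides whether one kind of simulated player is enough.

5. Check against luck. With h demonstrated finds, remembering only those and guessing the rest gives an exact match with probability 1/C(20−h, 4−h), where C counts combinations. Two finds give 1/153.

6. Plot errors against h. Copiers make none after perfect searches, whereas people who forget finds still omit some.

7. Compute expected harvest lost as (1−p)M + pF, where p is the chance that an unsearched bush bears fruit. Report the condition gap for everyone, for copiers and for the rest.

If the gap largely vanishes without copiers, represent them as a separate player type. The split is descriptive, since erasure influences who copies, so the remainder is not a pure forgetting rate either. To support one, test recall of locations and outcomes separately, and ask players what they were aiming to do.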